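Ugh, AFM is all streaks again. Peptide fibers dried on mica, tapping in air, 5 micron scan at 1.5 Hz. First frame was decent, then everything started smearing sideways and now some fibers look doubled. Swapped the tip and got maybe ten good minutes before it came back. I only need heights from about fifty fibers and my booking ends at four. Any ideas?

Your tip is most likely picking up loose peptide, which explains the doubling and why a new one helped briefly.

1. If the fibers tolerate water, rinse gently with ultrapure water and dry thoroughly with nitrogen, then fit a fresh tip.
2. Move to a sparse, unscanned area and scan 2 to 3 microns at 0.7 Hz with 256 lines, about six minutes per frame.
3. Tap lightly, around 85 to 90% of free amplitude, lowering the setpoint only enough to track.
4. If streaks return, deposit a tenfold dilution on fresh mica for two minutes, rinse and dry. Start that backup now.

Five frames with ten fibers each will do, and your first good frame counts. Skip doubled or smeared fibers, save the raw height data, and measure after four.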